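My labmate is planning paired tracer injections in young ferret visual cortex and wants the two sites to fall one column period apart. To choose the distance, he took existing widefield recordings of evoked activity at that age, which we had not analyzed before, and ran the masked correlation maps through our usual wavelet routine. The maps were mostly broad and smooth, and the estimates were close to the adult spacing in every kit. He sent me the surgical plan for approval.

I asked him to hold off, because his injection distance may come from the masks. Wavelets can fit the boundary of a smooth map and return an adult-looking period without any columns.

He should set every pixel inside each kit's mask to one correlation value, refit with unchanged settings, and test the paired differences from the real estimates across kits. If they separate and the maps show repeating patches, he can use the distance. If not, these recordings cannot justify it, although spontaneous activity might still reveal modules to target.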